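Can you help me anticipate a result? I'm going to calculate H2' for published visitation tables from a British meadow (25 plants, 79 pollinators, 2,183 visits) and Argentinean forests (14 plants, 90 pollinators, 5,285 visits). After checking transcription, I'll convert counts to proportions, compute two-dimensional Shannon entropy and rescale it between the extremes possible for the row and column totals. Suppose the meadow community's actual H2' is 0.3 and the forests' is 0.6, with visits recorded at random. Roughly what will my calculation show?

H2' responds to how far visits depart from what the plant and pollinator totals alone would predict. If there were no specialization, pollinators would use plants in proportion to their overall shares, entropy would lie near its maximum, and H2' would be low. Rescaling between the extremes for each table's own totals largely removes the effects of network size and uneven abundance.

Incomplete sampling could mimic specialization, because a pollinator seen once necessarily appears on only one plant. This matters more in the meadow, with about 1.1 visits per possible pairing against 4.2 in the forests. However, entropy weights links by frequency, and visitation tables are usually dominated by common, well-sampled species. Missed rare links carry little weight, and bounds calculated for whole-number counts absorb some of the unavoidable sparseness.

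With thousands of randomly recorded visits, the remaining upward bias is likely, as a rough estimate, to be several hundredths in the meadow and less in the forests. Erasing the contrast would require the meadow's bias to exceed the forests' by 0.3, which is implausible here. Unequal effort would also tend to narrow this gap, so it would not explain the forests' higher value.

The calculation should therefore give roughly 0.3 for the meadow, perhaps a little above, and roughly 0.6 for the forests, correctly showing the forest network as clearly more specialized.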